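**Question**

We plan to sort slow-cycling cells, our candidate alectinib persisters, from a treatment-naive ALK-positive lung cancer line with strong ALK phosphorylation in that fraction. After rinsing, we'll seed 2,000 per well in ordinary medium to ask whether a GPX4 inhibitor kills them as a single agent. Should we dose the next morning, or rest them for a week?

**Best answer**

A single-agent claim assumes that nothing else is acting in the wells, and cells can bring an influence with them. Neuron-like cells given a dopamine receptor, for instance, sprout without added stimulant, probably in response to their own dopamine.

Persisters selected with alectinib pose a related problem. Their ALK is still suppressed a day after rinsing, so a second drug may really be acting in combination. But that requires previous exposure. Yours are selected by sorting and have never received an ALK inhibitor, so there is no inhibition to linger.

Dose the next morning, since a week would only give the sorted population time to drift. Normalise to ordinary vehicle wells, and report any killing as occurring without concurrent ALK inhibition.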